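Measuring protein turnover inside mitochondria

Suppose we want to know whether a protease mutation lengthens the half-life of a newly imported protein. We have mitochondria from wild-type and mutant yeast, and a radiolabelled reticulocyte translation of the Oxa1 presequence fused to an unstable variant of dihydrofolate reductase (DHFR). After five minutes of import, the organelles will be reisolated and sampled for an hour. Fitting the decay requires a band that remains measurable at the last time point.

Three half-lives leave only an eighth of the starting signal, so the fit depends on good loading. For a strong presequence, this is usually best achieved with untreated lysate. Ammonium sulfate precipitation followed by 8 M urea unfolds the passenger, but can reduce import, probably by removing cytosolic helpers. The Oxa1 presequence binds one such helper, TOMM34, which limits aggregation and promotes import partly through the receptor Tom70.

Equilibrate about 50 µg of mitochondria per sample at 30°C for ten minutes in import buffer containing 2 mM ATP and 2 mM NADH. Introduce the lysate last, without predilution, and mix immediately. Use amounts titrated to the signal plateau. End the pulse by diluting tenfold in ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, then reisolate for the chase.

An unstable passenger may behave differently from ordinary DHFR. Beforehand, therefore, compare untreated and denatured halves of one translation under the intended pulse conditions. Select the larger mature signal surviving proteinase K (100 µg/ml, 30 minutes on ice), using a control without membrane potential as background.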